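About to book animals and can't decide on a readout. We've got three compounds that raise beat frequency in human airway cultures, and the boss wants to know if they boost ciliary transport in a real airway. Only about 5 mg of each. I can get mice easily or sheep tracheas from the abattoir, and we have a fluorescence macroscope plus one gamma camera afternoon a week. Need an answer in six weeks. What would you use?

I'd use sheep tracheas and track fluorescent beads on the macroscope. You get an intact airway with glands, more like ours than a mouse's, and can compare all three compounds within each animal. At a molecular weight around 500, 5 mg makes a liter at 10 µM, which is plenty for small baths.

Collect tracheas fresh in cold Krebs and use them that day. Pin strips of about 1 by 3 cm in a humidified chamber at 37°C, bathing only the underside, since flooding the surface distorts transport. Add a few microliters of dilute 1 µm beads, record a baseline, then dose by the route and concentration that worked in culture.

Give separate strips each compound, matched vehicle or a positive control such as 10 µM forskolin. Aim for six to eight sheep, counting each animal as one replicate. Allow one week for setup and three for experiments, leaving two for analysis and repeats. Mark the laryngeal end at collection so you know which way beads should travel.

Mice are better if your boss needs evidence in a living animal, but dose finding and six camera afternoons would realistically cover only your best compound. Excised mouse tracheas are the fallback if abattoir tissue transports poorly in week one.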